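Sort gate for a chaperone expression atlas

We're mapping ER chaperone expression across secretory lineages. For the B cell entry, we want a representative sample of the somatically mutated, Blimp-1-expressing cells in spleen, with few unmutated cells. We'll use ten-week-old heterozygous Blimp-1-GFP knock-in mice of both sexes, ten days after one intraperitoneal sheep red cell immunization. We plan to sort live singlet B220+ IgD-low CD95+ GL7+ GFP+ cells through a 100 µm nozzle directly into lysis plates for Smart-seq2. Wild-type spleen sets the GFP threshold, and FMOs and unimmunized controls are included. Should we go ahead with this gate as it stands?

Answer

The cells reaching your plates have to stand in for all mutated, Blimp-1-expressing splenic B lineage cells, so it helps to ask which of those each marker lets through. Day ten after sheep red cells is reasonable, since germinal centres are well developed and have begun exporting mutated progeny. The reporter is also suitable. It disrupts one Prdm1 allele, but heterozygotes make plasma cells, and wild-type spleen gives a fair threshold. A 100 µm nozzle with direct lysis should handle large secretory cells well.

The difficulty is combining B220, CD95 and GL7 with GFP. Those surface markers enrich for mutation by selecting cells that still look like germinal centre cells. As Blimp-1 rises and differentiation proceeds, B220 and GL7 fall, while the mutations remain. Your gate therefore captures a small, mostly GFP-dim transitional population and discards the mutated plasmablasts and plasma cells that probably make up most of your target. It may also admit some recently activated, unmutated cells.

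That bias falls directly on what you are measuring. BiP, GRP94 and the disulfide isomerases rise strongly as XBP1 drives ER expansion, so sampling the earliest cells would probably make the B lineage look much less secretory than it is. FMOs and unimmunized controls would not reveal this, because the gate could be technically perfect.

Simply taking every GFP-positive cell creates the opposite problem, as spleen contains many unmutated extrafollicular and natural IgM plasma cells. Fortunately, Smart-seq2 covers the variable regions, and these cells are rich in immunoglobulin transcripts, so you can determine mutation status directly.

I'm confident the gate should change. Index sort live singlet GFP-positive cells across the full brightness range, recording CD138, B220, CD95 and GL7 without requiring the germinal centre phenotype, then keep B lineage cells whose reconstructed V genes are mutated against your strain's germline. Run one pilot plate first to learn the mutated fraction and how many extra wells you need.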